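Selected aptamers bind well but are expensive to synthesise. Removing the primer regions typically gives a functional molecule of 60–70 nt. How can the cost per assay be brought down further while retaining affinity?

Further truncation usually saves the most. Many aptamers have a binding core of 25 to 45 nt, which needs fewer couplings and gives better yields.

Predict the fold with mfold or RNAfold as a rough guide and compare related sequences from the selection for conserved motifs. Check G-rich sequences for quadruplexes, which default predictions miss. Order about ten unlabelled, desalted variants, trimming each end in 5 nt steps and deleting peripheral hairpins. Test them in competition with one labelled parent, then measure the best candidate's Kd in the real sample matrix with its final label attached. If affinity drops, restore a few nucleotides, one at a time since the fold can hinge on one or two, or stabilise the closing stem with two or three GC pairs. Try shorter and asymmetric cuts beyond a failed variant too, because a severed helix can leave a strand that mispairs, and removing it may restore binding.

Other savings apply even if the aptamer resists shortening:

- Titrate the amount per assay downwards, since crowded surfaces can bind less well.
- Order in bulk and compare desalted with HPLC-purified material, because purification and labels can cost more than the bases.
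- Put expensive labels on a shared complementary oligo if you use several aptamers.
- For RNA, consider T7 transcription, as simply converting it to DNA usually destroys binding.
- Regenerate immobilised aptamer if the format allows, checking the response over repeated cycles.

Cost the whole assay first. At 10 pmol per test, 100 nmol supplies 10,000 tests, so beads or detection reagents may dominate.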